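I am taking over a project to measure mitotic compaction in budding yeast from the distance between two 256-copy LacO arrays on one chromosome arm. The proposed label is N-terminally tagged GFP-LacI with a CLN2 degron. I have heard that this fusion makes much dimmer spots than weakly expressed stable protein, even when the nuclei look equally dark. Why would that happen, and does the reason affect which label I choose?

The effect is real, about 15-fold, but its cause has not been pinned down. Degradation might pull LacI off the DNA, in effect adding another way to unbind. The degron could instead weaken binding, or incomplete breakdown might leave fragments that glow without binding. I do not need to choose among these, because making less of a stable protein works in any case, giving bright spots at the same low background. Since every distance depends on locating two dots, I will drop the degron and express GFP-LacI from the weak REV1 promoter.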